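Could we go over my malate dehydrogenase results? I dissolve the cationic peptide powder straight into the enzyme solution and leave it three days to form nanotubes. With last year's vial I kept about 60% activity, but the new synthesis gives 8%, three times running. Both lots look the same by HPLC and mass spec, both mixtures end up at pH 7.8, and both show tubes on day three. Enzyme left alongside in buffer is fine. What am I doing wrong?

My best bet is that unassembled peptide is inhibiting the enzyme. Some cationic peptides inhibit as monomers yet are nearly harmless as finished tubes. Tubes can form in stored powder, so your old vial may expose the enzyme to less monomer. HPLC, mass spec and day three images would all miss that.

Assemble the tubes for three days without enzyme, pellet them (about 400,000 g, one hour, 4 °C), discard the supernatant and resuspend in fresh buffer. Add enzyme overnight at 4 °C, spin again and assay pellet and supernatant separately. It should bind to the surface if it is negatively charged at pH 7.8, so check your isoform's pI.

This may not hold for malate dehydrogenase, so assay it alone, with freshly dissolved peptide and with washed tubes, all at pH 7.8 and with net peptide content matched. Inhibition by fresh peptide alone would support it. Save some of the old vial and compare both lots by TEM just after dissolving.

The new lot could also carry more residual TFA, giving a brief acid shock as the powder dissolves. If so, neutralizing the peptide before adding enzyme should cure it. If the cause is still unclear, suspect counterions, leftover scavengers or metals. Ask the supplier about the salt form, then repurify and exchange to chloride by lyophilizing two or three times from 5 mM HCl, again neutralizing before use. Protection by 1 mM EDTA would point to metals.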